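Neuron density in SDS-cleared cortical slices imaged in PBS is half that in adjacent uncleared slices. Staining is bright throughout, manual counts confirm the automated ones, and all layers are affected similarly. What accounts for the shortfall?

Swelling is much the likeliest explanation. SDS-cleared tissue commonly expands in PBS, and just 26% along each axis doubles the volume and halves the density without losing a single neuron. Bright staining, confirmed counts and a uniform effect across layers all fit.

To check, compare the distance from pia to white matter, or between vessel landmarks, with photographs taken before clearing or with the adjacent slices. Measure slice thickness too, since expansion can differ between axes.

- If volume has roughly doubled, multiply each cleared density by that slice's ratio of cleared to original volume. Alternatively, count neurons in anatomically matched columns through the full slice thickness, where totals should agree.
- If swelling explains only part of the gap, check the reference slices. Drying or mounting can collapse their thickness and inflate density, so calculate their volume from the original cut thickness.
- If a gap remains, check the Z calibration. Imaging PBS samples with an air or oil objective distorts apparent depth, which a water objective or a refractive index correction will fix.

For the next batch, photograph each slice and measure its thickness before clearing and again in the final imaging medium. Index matching solutions often reverse some swelling, but you'll still need a measured correction for each slice.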